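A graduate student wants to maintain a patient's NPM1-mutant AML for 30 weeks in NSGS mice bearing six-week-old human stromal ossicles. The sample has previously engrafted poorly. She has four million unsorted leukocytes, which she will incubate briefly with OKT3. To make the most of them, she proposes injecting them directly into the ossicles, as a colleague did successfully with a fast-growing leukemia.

Question 1: What should she change, and why?

She should inject intravenously. After local injection, T cells can escape OKT3 control and cause graft-versus-host disease before slow leukemia establishes. Her colleague's vigorous leukemia may have masked this.

Question 2: Will that waste scarce cells?

Probably not. Intravenous AML colonizes ossicles about as well, without irradiation. Local delivery would call for physical T-cell depletion first.

Question 3: How certain is this?

Support is limited and findings differ between laboratories. She should pilot her own sample, tracking CD3-positive and myeloid cells separately and analyzing ossicles at harvest.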